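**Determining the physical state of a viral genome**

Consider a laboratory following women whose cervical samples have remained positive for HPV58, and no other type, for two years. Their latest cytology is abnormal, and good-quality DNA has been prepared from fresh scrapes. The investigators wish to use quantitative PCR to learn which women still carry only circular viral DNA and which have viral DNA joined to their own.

The traditional test measures about 100 bases of E2 against E6/E7, and it can be expected to overlook around one integration in four. A template stops amplifying only when the sequence between the outer ends of its primers is broken or lost. Circles that open elsewhere still yield a full E2 signal. Adding a few short E1 sites leaves most of the genome unexamined.

The solution is tiling. Design five genotype-specific amplicons of 1–2 kb across E1, E2, E4/E5, L2 and L1, leaving as little uncovered as possible. Make the E6/E7 reference similarly long, so that random fragmentation affects all products alike. Quantify each from its own standard curve, then find the smallest tile-to-reference ratio. As starting values to be checked against intact controls, a ratio over 0.9 suggests episomes, one under 0.1 suggests integration, and anything between suggests both.

Tiling recovers most of the missed integrations with little cost in specificity. It requires well-preserved DNA, however. Full-length tandem integrants and those outnumbered by episomes can still escape, while episomes bearing deletions can imitate integration.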